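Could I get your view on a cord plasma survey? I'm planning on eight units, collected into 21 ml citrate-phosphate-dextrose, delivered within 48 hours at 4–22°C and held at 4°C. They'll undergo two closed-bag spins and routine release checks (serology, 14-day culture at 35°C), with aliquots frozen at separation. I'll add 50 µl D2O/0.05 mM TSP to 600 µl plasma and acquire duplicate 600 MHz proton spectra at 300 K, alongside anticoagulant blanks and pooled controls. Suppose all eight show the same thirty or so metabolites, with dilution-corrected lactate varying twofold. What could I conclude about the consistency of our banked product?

What I notice first is up to 48 hours as whole blood, with plenty of dextrose, at anywhere from 4 to 22°C. Blood cells keep making lactate until separation, very roughly half a millimolar per hour at room temperature and far less in the cold, so a twofold spread is unsurprising, especially on top of differences at birth.

Could bacteria be contributing? They'd need to reach something like millions per ml to shift metabolites at NMR concentrations. That's unlikely in a closed, mostly cool bag over two days, and your 14-day culture would flag far smaller numbers. The aliquots are frozen at separation, so nothing grows in them meanwhile. For units that pass release, I'd let that go.

Your blanks identify the anticoagulant peaks, and tight duplicates and pools would establish that the spread belongs to the samples. So you could conclude that these eight units are qualitatively consistent in their abundant metabolites, while lactate concentration varies about twofold. I'd report each metabolite's range and plot lactate against time to separation to see how much reflects handling.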